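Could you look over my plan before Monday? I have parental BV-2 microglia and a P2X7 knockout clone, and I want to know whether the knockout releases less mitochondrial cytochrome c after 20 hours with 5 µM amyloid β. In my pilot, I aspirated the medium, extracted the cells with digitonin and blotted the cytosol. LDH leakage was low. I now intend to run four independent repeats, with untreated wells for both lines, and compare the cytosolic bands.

Base the comparison on what the mitochondria lose, and stop discarding the medium. Microglia given amyloid β appear to export released cytochrome c in microvesicles, with loading dependent on P2X7. Your parental cells could release more yet retain less in their cytosol, shrinking or reversing the knockout's effect. Low LDH does not exclude this, because cells can shed vesicles without leaking.

1. Save the medium from all treated and untreated wells. Spin it at 800 × g for 10 minutes at 4°C, and add the pelleted cells to the adherent harvest.
2. Spin the supernatant at 10,000 × g, starting with 30 minutes. Lyse this vesicle pellet (V) and add 1 µg of carbonic anhydrase as a loading standard.
3. Count the cells and separate cytosol (C) from mitochondria (M), titrating digitonin for each line.
4. Blot known cell equivalents of all three fractions for cytochrome c. Total vesicle protein will not reveal differences in cargo.
5. Divide M by a marker that treatment leaves unchanged, such as VDAC, to obtain m.
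6. For each line, calculate L = 100 × (1 − m_treated/m_untreated), using its own untreated wells.
7. Report L(parental) − L(knockout) in percentage points, with a confidence interval across your four repeats. Show C and V beside it.

Then check whether the gains in C and V account for the mitochondrial loss at equal cell equivalents. If they do, the treatment-induced change in (C + V)/(M + C + V) should order the lines as L does. If protein is missing, assay the remaining medium and call L net depletion, since degradation or reduced synthesis may contribute.

The evidence for export is limited and semiquantitative, so your vesicle blots matter. Probe them for mitochondrial markers too, because apoptotic bodies and mitochondria can enter that pellet.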